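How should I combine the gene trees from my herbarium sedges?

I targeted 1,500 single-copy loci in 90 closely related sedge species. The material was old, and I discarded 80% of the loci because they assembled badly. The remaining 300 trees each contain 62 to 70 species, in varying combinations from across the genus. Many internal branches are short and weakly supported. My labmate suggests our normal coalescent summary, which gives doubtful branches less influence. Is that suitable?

Yes, go ahead with hybrid weighted ASTRAL.

Its advantage can reverse when each gene lacks roughly 80% of the species, with the absences scattered. Such data call for Asteroid and unweighted ASTER alongside ASTRAL-III. Your 80%, however, counts discarded loci. The trees you will actually analyze hold 62 to 70 of 90 species, so only about 22–31% are missing from each. They also span the genus, so you lack the clade restriction that would favor support-weighted ASTRID. With coverage like yours, discounting shaky quartets usually improves accuracy.

Compute aBayes supports on every gene tree and leave the weak branches in place. Convert each support s to (3s − 1)/2, which turns an uninformative value of one third into zero. Then give all 300 trees to weighted ASTRAL in hybrid mode, so that it uses both supports and branch lengths.

For a quick second opinion, pass the same trees to weighted ASTRID, which takes a small fraction of the time, and mention any sedge clades on which the programs disagree.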